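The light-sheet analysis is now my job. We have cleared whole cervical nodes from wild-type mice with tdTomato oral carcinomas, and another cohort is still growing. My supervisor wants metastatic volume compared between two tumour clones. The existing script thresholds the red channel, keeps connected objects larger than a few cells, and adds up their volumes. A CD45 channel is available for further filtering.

What else makes a large red object? In immunocompetent mice, follicular dendritic cells collect tdTomato even when nothing has spread. They form connected, CD45-negative webs, so both filters would keep them.

I therefore need CD21/35 and IgD staining in the next cohort, on cryosections if penetration is poor. I will mask reticular signal on CD21/35-bright networks within follicles and sum only confirmed, reporter-filled tumour cells. I must also compare clones at matching primary sizes. This behaviour is documented in just one mammary model, so I will tally the masked volume too.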